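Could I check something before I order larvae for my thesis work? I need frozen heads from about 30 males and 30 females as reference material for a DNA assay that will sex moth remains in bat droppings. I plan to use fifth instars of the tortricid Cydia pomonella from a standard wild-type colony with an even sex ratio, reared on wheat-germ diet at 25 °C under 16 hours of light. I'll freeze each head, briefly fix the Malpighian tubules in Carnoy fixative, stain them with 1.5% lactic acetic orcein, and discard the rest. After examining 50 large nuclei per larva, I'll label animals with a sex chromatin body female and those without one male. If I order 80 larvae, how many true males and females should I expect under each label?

The answer depends on whether the sex chromatin body tracks sex in this species. It consists of many copies of the W chromosome, so it can mislead in moths that lack a W or have rearranged sex chromosomes. The codling moth, however, has WZ females with a conspicuous body and ZZ males without one. Irradiated or translocation lines could behave differently, but yours is a wild-type colony.

Females could also be labelled male if the nuclei were too small or too few. Fifth-instar Malpighian tubules have large, highly polyploid nuclei that stain well with orcein after Carnoy fixation, and examining 50 makes an occasional obscured body unimportant. Likewise, a stray clump of stain in a male would not resemble a body recurring in most nuclei.

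The sample could be skewed if one sex were lost during rearing, but wheat-germ diet, 25 °C and long days support normal development without diapause and give no reason to expect that. The heads are frozen separately, so the acid in the fixative and stain cannot harm your reference DNA.

That leaves sampling variation. The expected number of each sex is 80 × 0.5 = 40, with a standard deviation of √(80 × 0.5 × 0.5) ≈ 4.5. Falling below 30 of either sex requires a deviation of (40 − 29.5)/4.5 ≈ 2.3 standard deviations in either direction, which happens about 2% of the time.

Expect about 40 true females and no males under the female label, and about 40 true males and no females under the male label. I am confident that mislabelling will be rare or absent, so order the 80 larvae and proceed as planned.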